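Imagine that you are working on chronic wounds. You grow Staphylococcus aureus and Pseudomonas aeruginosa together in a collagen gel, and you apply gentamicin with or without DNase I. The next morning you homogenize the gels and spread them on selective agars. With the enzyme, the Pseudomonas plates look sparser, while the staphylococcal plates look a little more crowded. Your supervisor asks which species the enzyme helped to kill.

A clump of living bacteria makes one colony, exactly as a single bacterium does. Staphylococci grow in clumps that can outlast a homogenizer, and DNase can loosen them. Do the arithmetic with me. Twelve hundred survivors in groups of twelve give a hundred colonies. Four hundred survivors in pairs give two hundred. You would have killed two thirds more of them and doubled your count.

So what do you do? First, add gels given only enzyme and gels given only vehicle, and count the surrounding fluid and rinses as well. If enzyme alone raises the count, suspect dispersal. Second, whatever that control shows, look at your homogenates under the microscope. If the clumps differ, wash away the gentamicin and gently sonicate a portion from every arm until counts plateau and particle sizes match. That recipe needs validation, so check that it spares a dispersed culture. Then compare again.

Meanwhile, tell your supervisor that the Pseudomonas drop, if it holds in the totals, is probably a conservative estimate of benefit. For the staphylococci, you cannot yet say either way.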